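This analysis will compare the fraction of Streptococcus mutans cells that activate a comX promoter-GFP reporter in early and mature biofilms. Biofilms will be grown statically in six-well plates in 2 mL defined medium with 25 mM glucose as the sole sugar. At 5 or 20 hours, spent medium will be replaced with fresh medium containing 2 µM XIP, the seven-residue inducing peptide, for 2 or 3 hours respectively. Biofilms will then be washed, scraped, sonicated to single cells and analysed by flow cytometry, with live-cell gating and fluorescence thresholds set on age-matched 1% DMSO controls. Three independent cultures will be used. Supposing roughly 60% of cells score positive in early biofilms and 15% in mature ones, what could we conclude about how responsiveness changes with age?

I start with what the cytometer registers: a live cell that has imported XIP, activated comX and made enough mature GFP to cross a threshold. If old cells were just as responsive as young ones, what could hide three quarters of the expected positives?

I wonder first whether the peptide reaches them. XIP is under a kilodalton, and without sucrose S. mutans makes little of its glucan matrix. Even allowing a generous 100 µm thickness and tenfold slowed diffusion, I get a crossing time of roughly a few minutes, against three hours of exposure. The dose is 4 nmol, roughly a million molecules per cell for a couple of billion cells, so binding is unlikely to exhaust it. Poor penetration is an improbable explanation.

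Could the signal itself be hidden? Dead cells would dilute the positives, but they are gated out, and age-matched controls handle autofluorescence. GFP needs oxygen and dims in acid, but washing and dispersal in aerated neutral buffer should largely relieve both limitations. The older biofilms also get an extra hour, which favours detecting them.

Then I consider acid acting on the cells, since XIP signalling weakens as pH falls. Fresh medium removes the accumulated acid and gives both ages the same start, but the larger biomass will acidify it sooner. That could contribute appreciably, along with slow recovery from stationary phase. Either would be a real failure to activate comX in the older biofilm, so this bears on why the response falls. Following the pH and including a strongly buffered arm would test it.

I would conclude that, under these conditions, the fraction of live cells activating comX in response to XIP falls about fourfold between early and mature biofilms, with a minority still responding. I wouldn't extend that to a permanent, cell-intrinsic loss of responsiveness, or to transformation frequency, which wasn't measured.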